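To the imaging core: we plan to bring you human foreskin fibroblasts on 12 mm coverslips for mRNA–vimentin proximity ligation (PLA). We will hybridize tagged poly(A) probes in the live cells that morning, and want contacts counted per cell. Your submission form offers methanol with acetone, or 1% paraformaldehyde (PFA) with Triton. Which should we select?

Thank you for including the timing. One of your two targets will already be labeled when we fix, and the other will not. Preserving a sample mainly for the first can sacrifice signal that depends on both, even when each looks well preserved.

People tend to select PFA to safeguard the RNA, but with vimentin it can leave contacts uncounted, possibly because crosslinking restricts the detection reagents. You would get convincing pictures and underestimate the association.

Please select methanol with acetone, which suits the protein and gives more PLA signal without detectable loss of these probes. After 15 minutes of recovery in growth medium, we will use methanol for 10 minutes and acetone for 2, at −20 °C. If your antibody is new to this assay, bring spare coverslips, including untagged-probe controls, so that we can compare both fixatives by specific PLA puncta. Immunofluorescence alone may not distinguish them.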